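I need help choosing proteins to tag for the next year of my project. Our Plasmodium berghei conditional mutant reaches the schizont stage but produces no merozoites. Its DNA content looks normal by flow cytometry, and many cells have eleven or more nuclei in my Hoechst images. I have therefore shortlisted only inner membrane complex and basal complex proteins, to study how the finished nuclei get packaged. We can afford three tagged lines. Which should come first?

The usual reasoning takes a full set of Hoechst spots as proof of finished nuclear division, but segregated chromosome sets can share one envelope. Your shortlist could therefore miss the step that fails.

Before ordering constructs, make Giemsa smears every two hours until after controls mature, scoring nuclear bodies and merozoites separately. At a matching late time, count foci after ten minutes in Hoechst 33342 at 37°C. Group both counts as 2–5, 6–10 or above 10, using 100 schizonts per stain and condition in each of three experiments. Make sure the stains agree in segmented controls, then compare mutant with control for each stain.

Given your normal DNA content, many foci with few Giemsa nuclei would suggest that the final division fails. In that case, widen your shortlist to include nuclear division proteins. If both counts match controls, your segmentation candidates are reasonable.

Either way, tag a nuclear envelope protein first. Support for the stain comparison is limited, and Giemsa can merge adjacent nuclei, so the envelope must confirm your interpretation.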